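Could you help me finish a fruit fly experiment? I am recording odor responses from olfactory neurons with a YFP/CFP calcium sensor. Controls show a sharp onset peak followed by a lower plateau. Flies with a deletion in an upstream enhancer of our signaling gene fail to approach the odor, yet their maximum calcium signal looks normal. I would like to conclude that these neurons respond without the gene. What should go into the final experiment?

A quick comparison of maxima could declare the gene dispensable while the neurons are still expressing it. An enhancer deletion can spoil behavior without silencing the gene in your cells, and the onset peak says little about the plateau.

Most importantly, add a true null, provided it is viable. Put the same sensor into both mutants and verify each lesion by sequencing. Find out whether the sensor's driver depends on your gene. In worms, losing tax-2 dims sensors driven by gcy-8, but I don't know whether your driver behaves similarly. Genotype faint flies too, and measure resting fluorescence. If the null needs longer exposures, record controls that way as well.

Include solvent-only puffs, and score peak and plateau separately as (Rf − R0)/R0, where R0 is the pre-odor ratio and Rf is the ratio during that phase. Call a phase missing only if a control-sized signal would have been detectable.

Activity that persists in the null supports another pathway. Where the alleles disagree, try restoring the gene in those neurons alone.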